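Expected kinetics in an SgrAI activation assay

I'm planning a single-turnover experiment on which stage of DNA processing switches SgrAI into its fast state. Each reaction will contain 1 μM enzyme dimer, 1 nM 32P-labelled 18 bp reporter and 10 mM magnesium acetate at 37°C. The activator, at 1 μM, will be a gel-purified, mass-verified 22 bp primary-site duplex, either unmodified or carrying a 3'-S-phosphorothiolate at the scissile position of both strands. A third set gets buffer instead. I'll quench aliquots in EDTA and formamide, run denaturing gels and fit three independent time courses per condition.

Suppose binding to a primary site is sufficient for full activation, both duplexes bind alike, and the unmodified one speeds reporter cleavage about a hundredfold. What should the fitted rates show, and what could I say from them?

The comparison depends on the reporter finding enzyme and on the analogue remaining intact. With 1 μM activator and 1 μM dimer, the first concern is that an uncleavable duplex could occupy all the enzyme. However, the reporter is only a trace competitor, and if binding is tight and both DNAs meet the enzyme together, most of it should bind. A modest shortage of active enzyme would mainly reduce the fast amplitude and add a slow tail. Mixing the DNAs first, starting with magnesium and fitting amplitudes as well as rates addresses this.

The second concern is that slow cleavage of the analogue could supply the real activator. A 3'-sulfur leaving group generally impedes magnesium-dependent cleavage strongly, and activated reporter cleavage is brief. A trace of product is unlikely to match the effect of 1 μM unmodified duplex, since activation involves concentration-dependent assembly of DNA-bound dimers. A labelled analogue run in parallel would confirm its survival.

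Under the stated assumptions, both duplexes should therefore give similar fast rate constants, roughly a hundredfold above buffer. With the analogue intact, this would show that an uncleaved primary site can switch SgrAI into its fast state, so neither cleavage of the activator nor release of its products is required. It would not distinguish binding itself from the conformational change or filament assembly that follows binding.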